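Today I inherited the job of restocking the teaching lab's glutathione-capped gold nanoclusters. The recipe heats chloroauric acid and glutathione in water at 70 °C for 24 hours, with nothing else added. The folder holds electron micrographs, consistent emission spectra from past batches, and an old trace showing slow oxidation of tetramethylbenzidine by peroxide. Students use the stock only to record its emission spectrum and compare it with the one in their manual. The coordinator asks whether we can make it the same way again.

That slow trace catches my eye, so I should decide whether it matters. A mixture with no added base grows its clusters at about pH 2. This is costly when the product must act as a peroxidase mimic, because raising it to pH 10 with NaOH before heating gives something like thirty times the rate in an acidic assay. Normal-looking micrographs would not rule out such a loss.

Our students, though, only record emission. Nothing they do depends on catalytic rate, and the existing recipe is the standard one for luminescent clusters. Better catalysis would not imply better emission, and changing the growth conditions could leave us with a spectrum that no longer matches the manual. Optimizing brightness would need its own pH screen, which nobody has asked for.

I will tell the coordinator yes. I will use fresh gold solution, keep the usual gold-to-thiol ratio of 1:1.5, and heat and purify as written. Then I will compare the emission with the earlier spectra at the same concentration and instrument settings, and release the stock if they agree.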